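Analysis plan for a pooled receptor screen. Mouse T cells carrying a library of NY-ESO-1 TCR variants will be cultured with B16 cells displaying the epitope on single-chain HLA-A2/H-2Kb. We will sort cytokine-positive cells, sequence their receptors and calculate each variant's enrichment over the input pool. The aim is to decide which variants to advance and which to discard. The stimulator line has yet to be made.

Stimulator requirements. Enrichment is informative only if the stimulators can be recognized. On B16, hybrid NY-ESO-1 trimers combining mouse β2m with Y84A or a disulfide trap fail to stimulate T cells that readily kill peptide-pulsed targets, so either could make us discard good variants. Our trimer will have the human β2m leader, human β2m, native Y84 and H74L. We will treat these as a package, since their separate roles are unresolved.

Controls. Human β2m staining will document surface expression, and coculture will establish recognition. Responses will be read against a matched trimer with an irrelevant epitope. We will also include a nearly nonbinding TCR, because even poor receptors can respond somewhat to this design.

Negative results. Before calling a variant inactive, we will retest it individually in a killing assay with two IFN-γ-pretreated targets. One will be the stimulator line, and the other B16 expressing untethered hybrid and pulsed with 10 µM NY-ESO-1 C9A peptide, each at two T cells per target. Variants that specifically kill only the pulsed cells will be retained while we investigate the construct.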